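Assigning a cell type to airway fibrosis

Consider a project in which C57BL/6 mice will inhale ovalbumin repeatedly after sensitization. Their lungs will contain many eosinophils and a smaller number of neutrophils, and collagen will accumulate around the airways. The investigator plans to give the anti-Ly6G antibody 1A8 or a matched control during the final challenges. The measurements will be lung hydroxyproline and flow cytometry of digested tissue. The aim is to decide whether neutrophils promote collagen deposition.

A depletion experiment tests the loss of every population that the treatment reduces. Where lungs are rich in eosinophils, 1A8 can reduce these cells too, and proof of neutrophil removal is then insufficient to assign the effect. The behavior of eosinophils in this strain and allergen model has not been established and should be measured.

Begin with gates that do not depend on Ly6G. Eosinophils may carry the marker, so excluding positive cells can discard the very subset of interest. Injected antibody can also conceal the epitope. Define eosinophils by CD11b and Siglec-F expression, low CD11c and high side scatter. Neutrophils can be found among CD11b-positive, Siglec-F-negative cells by their intermediate Ly6C staining. Verify both identities on cytospins. Assess eosinophil Ly6G separately in isotype-treated animals, setting the boundary with a fluorescence-minus-one control.

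Next, convert the events to cells per lung and compare challenged mice given 1A8 with those given rat IgG2a. Preserved eosinophil numbers allow the conventional interpretation. If eosinophils cannot be counted, any change in collagen should be attributed only to anti-Ly6G treatment.

A fall in eosinophils calls for an eosinophil-directed arm. Anti-CCR3, clone 6S2-19-4, is given intraperitoneally at 100 µg in 200 µL PBS, one day before challenge and two days after, alongside its own rat IgG2b control. Place these doses around the challenges covered by 1A8. Establish that neutrophils are spared and that eosinophil removal over this period equals or exceeds that produced by 1A8, using

percent loss = 100 × (1 − treated count / isotype count).

When collagen responds to 1A8 but not to adequate eosinophil depletion, the evidence favors a neutrophil contribution. When it responds similarly to both, eosinophil loss could explain the two results. The first follow-up to try is then 1A8 versus isotype in eosinophil-deficient mice, where a surviving effect supports a distinct role for neutrophils. Without that support, state that anti-Ly6G altered collagen deposition and reduced both cell types.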